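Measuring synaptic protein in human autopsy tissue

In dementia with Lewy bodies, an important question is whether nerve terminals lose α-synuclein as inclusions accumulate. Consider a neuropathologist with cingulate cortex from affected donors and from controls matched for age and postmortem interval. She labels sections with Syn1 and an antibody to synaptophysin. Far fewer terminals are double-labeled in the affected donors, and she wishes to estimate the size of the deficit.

Counting unlabeled terminals assumes that the antibody detects its target equally well in both groups. In Lewy body disease, that assumption is doubtful. The Syn1 epitope, residues 91–99, adjoins the fibril core and may become inaccessible as the protein assembles.

The essential control is a second, widely separated epitope. Consecutive sections from each donor are stained with either Syn1 or a C-terminal antibody, and terminals are defined by synaptophysin alone. Background-corrected intensities are averaged per donor, and the deficit for each antibody is 100 × (1 − disease mean / control mean). Positive fractions, scored against fixed thresholds from each antibody's negative control, are secondary. Two antibodies can show similar dimming while one scores most terminals as negative and the other scores most as positive.

Reduced intensity at both epitopes favors a real deficit, whereas a reduction peculiar to Syn1 may reflect masking. Evidence for masking is limited, so the investigator should compare control labeling and test several thresholds. Truncation can also remove C-terminal epitopes, which is another reason to publish both estimates.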